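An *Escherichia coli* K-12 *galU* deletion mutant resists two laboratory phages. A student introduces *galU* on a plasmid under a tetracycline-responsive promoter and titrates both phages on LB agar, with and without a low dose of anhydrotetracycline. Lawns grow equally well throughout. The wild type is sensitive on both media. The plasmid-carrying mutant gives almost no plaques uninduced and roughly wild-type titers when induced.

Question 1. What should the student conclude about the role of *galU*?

**Answer 1.** She should credit *galU* and report ordinary complementation. The deletion removed susceptibility, and switching on a replacement copy brought it back. The inducer is anhydrotetracycline, so both sets of plates offer the cells the same sugars. The even lawns and the sensitive wild type also give no sign that the dose disturbed growth or plaque formation.

**Question 2.** When would the same pattern be misleading, and does that apply here?

**Answer 2.** It can mislead when a mutant in sugar or polysaccharide metabolism is induced with a sugar such as arabinose. The sugar may then reverse the defect on its own, even if pathway maps offer no bypass and bulk polysaccharide does not recover. In that design, the gene cannot be credited until the empty-vector mutant has been tested with the same sugar. Here the mutant is of the relevant kind, but induction adds no sugar. A non-sugar inducer is in fact one of the remedies for that problem, so she has no reason to rebuild the construct or hold her conclusion for a panel of sugars.

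**Question 3.** How should she analyze and present the results?

**Answer 3.** She should proceed in the usual way.

1. She counts plaques at a dilution where they are well separated, and calculates titer as plaques divided by the product of the volume plated and the dilution fraction.
2. She divides the mutant's titer by the wild-type titer on the same medium to obtain efficiency of plating.
3. She presents induced and uninduced values separately for each phage, giving a detection limit wherever no plaques appeared.
4. She notes that occasional uninduced plaques could reflect promoter leakage, which would not undermine the result.
5. She states the medium and inducer concentration, and concludes that expressing *galU* restores susceptibility to both phages on LB agar.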